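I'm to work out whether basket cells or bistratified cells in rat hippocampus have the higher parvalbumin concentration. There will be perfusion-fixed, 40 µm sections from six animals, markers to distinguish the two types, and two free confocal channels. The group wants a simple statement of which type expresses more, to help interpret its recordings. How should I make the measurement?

My instinct is to stain and compare, but that assumes the protein is equally visible in two kinds of neuron. Specificity controls only tell me that a probe marks the proper cells. If it sees a smaller fraction of its target in one kind, that kind will look depleted in every animal.

In mouse retina, two parvalbumin antibodies can both match a genetic reporter and yet disagree over whether large ganglion cells are dim or bright. The cause is unknown, so for rat hippocampus I have only a suspicion, with no direction or size. Still, if bistratified cells were underdetected, I'd hand the group a false shortage to explain their physiology with.

I'll therefore confirm any brightness difference with an independent antibody before calling it expression. The free channels can take parvalbumin antibodies from two hosts, preferably with different epitopes. I'll titrate them, test each alone, swap fluorophores and draw masks from the type markers.

From the background-subtracted means A and B, I'll calculate d = log2(A/median A) − log2(B/median B) for each clearly positive cell, using medians within the field. If the antibodies agree, d should be similar in both types, whereas a one-unit separation would mean a twofold disagreement. With rats as replicates, I'll name the higher expresser only if both antibodies favor it by much more than they disagree.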